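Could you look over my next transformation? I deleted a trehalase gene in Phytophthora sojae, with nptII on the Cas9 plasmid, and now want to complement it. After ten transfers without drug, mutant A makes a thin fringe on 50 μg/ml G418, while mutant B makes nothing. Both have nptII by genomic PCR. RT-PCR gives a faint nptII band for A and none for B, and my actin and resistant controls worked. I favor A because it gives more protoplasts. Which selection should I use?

Use G418 again, but with B. The fringe and faint band mean that A is only partly silenced, so expect many false colonies from it. B has lost both transcript and resistance, and its leftover DNA should not stop a new nptII from working.

Start by regenerating B's protoplasts without plasmid, since this has been shown in only one strain. You need healthy recovery without drug and empty G418 plates. Then deliver fresh nptII with your guide-resistant complementing construct, select at 50 μg/ml, and repeat that control. Purify, genotype and confirm trehalase expression.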